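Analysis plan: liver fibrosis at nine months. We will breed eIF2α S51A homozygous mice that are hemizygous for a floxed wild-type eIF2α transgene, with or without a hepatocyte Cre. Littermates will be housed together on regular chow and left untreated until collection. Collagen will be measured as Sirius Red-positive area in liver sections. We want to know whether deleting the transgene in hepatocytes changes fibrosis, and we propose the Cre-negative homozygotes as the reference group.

The choice of reference group depends on the conditions the mice will face. Transgene-rescued S51A homozygotes look healthy at rest, but acute ER stress from tunicamycin can cause extensive hepatocyte death and kill them. A study needing a normal baseline under such stress would call for Cre-negative heterozygous carriers, which retain an endogenous wild-type allele.

Our animals will remain untreated on regular chow for nine months. Rescued homozygotes of this line are adequate controls for survival and liver fibrosis on that diet for about a year. They are also the right comparator for our question, which asks only what deleting the transgene in one tissue changes.

Sections will be scored blind to genotype with a fixed threshold, excluding the capsule and large vessels. Fields will be averaged to give one value per mouse. We will confirm deletion in Cre-positive livers and estimate the group difference with a 95% confidence interval, accounting for sex and litter.

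The study will proceed with Cre-negative homozygous littermates as its only control group.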